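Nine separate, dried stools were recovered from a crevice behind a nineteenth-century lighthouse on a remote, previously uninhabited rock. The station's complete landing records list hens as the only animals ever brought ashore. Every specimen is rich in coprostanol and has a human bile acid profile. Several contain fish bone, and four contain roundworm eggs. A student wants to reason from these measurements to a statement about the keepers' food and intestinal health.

Hastily marking these stools "producer unconfirmed" would discard good evidence, as the origin of the measurements shows.

Gut bacteria convert cholesterol and bile acids into products whose proportions depend on the animal's diet, physiology and microbes. Those products persist in dried faeces. A profile therefore identifies a producer to the extent that it separates the animals that could have been there.

At settlements with dogs, that separation is uncertain. A stool can have human lipids yet contain mainly dog DNA, perhaps because dogs share food or eat human waste, so host DNA should be checked before interpretation. On this rock, however, only people and hens were landed. Neither hens nor seabirds leave stools of this form and chemistry, and there was no dog to scavenge the fish.

It follows that the ordinary lipid attribution is sufficient, without host sequencing. The student should assign the nine specimens to people, record fish as food, and divide egg-positive specimens by specimens examined, giving four out of nine. That fraction describes stools, since one keeper could have left several.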